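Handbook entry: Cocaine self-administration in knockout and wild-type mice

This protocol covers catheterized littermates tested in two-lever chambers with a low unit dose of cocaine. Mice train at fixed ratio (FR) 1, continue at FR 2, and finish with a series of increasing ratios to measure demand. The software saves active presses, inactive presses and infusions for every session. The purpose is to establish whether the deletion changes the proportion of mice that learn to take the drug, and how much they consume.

Fix these rules for both genotypes before starting. Step 4 matters most.

1. Run concurrent saline mice of each genotype with the same cues and schedules. Mice can earn many infusions without drug, so a published cutoff may not suit your chambers.

2. From session three, score each rolling three-session window. Discrimination requires active presses averaging at least twice inactive presses. Intake requires mean infusions above the matching controls' upper 95% confidence limit for those sessions: mean + t × SD/√n, with n controls and n − 1 degrees of freedom. Separate scores show why a mouse fails.

3. After FR 2, test patency and advance mice meeting both criteria. Exclude catheter failures, because their drug delivery is unknown.

4. Advance mice that pass intake but fail discrimination as well. Pressing both levers may supply enough cocaine while it is cheap, and removing these mice can make a slower genotype appear less likely to acquire. If they reach 2:1 during escalation, over a window chosen beforehand, record them as late acquirers and keep their demand data. Do not reapply the intake threshold, since consumption falls with price.

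5. Record mice with low training intake, and those that never discriminate, as non-acquirers. Neither group has shown both signs of reinforcement.

6. Report acquisition after FR 1, after FR 2, and with late acquirers included. A shrinking gap may reflect delayed discrimination, although lost significance does not prove equivalence. Use the early figures for questions about speed.

7. Check the outcome. Tabulate which criterion each mouse failed, analyze demand with and without late acquirers, and compare intake in all mice and in acquirers alone. Score saline mice on both criteria to gauge false positives, since individuals can exceed a limit for the mean. Support for this procedure is thin and comes from rats taking nicotine, and higher ratios also coincide with more practice, exposure and age.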